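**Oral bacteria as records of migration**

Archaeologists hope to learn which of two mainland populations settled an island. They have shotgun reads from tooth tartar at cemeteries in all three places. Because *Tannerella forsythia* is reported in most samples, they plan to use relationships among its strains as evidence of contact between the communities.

Most analysts would begin by mapping everything to one reference and drawing a SNP tree. However, ancient tartar often carries *Candidatus* Tannerella abscondita, which masquerades as *T. forsythia* without prtH and forsylisin. Two cemeteries could then appear linked merely because both yielded that species. Reconstruct genomes de novo from each individual first. Assign species by clustering at 95% average nucleotide identity with genomes from throughout the genus, unnamed ones included, and confirm with a marker tree. Then choose matching references, exclude mixtures, and infer contact from each species' own tree.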